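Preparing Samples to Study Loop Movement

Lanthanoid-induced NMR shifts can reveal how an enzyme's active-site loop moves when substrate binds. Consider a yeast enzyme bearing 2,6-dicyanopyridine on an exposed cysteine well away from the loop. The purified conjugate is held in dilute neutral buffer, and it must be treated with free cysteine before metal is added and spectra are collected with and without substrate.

The shifts arise from metal held in a site formed when cysteine condenses onto both nitriles. This reaction needs salt and is far slower than similar cyanopyridine chemistry implies. With dilute cysteine overnight, expect little reaction without salt and roughly one addition with it.

Supply 300 mM NaCl and 0.5 M cysteine together, alongside 50 µM enzyme, 50 mM Tris-HCl and 10 mM TCEP. Hold at pH 7.5 and 25 °C for 30 minutes. Because proteins may respond differently, confirm two additions of 104 Da by intact mass before desalting.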